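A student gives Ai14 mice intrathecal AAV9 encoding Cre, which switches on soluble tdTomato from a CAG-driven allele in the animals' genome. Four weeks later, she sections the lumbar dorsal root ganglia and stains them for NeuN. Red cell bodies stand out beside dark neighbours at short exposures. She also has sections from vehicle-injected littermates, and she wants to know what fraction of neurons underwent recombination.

Count the red neurons directly.

**1. How is the fraction calculated?**
Set background from the vehicle controls, keep imaging settings constant, and divide tdTomato-positive neurons by all NeuN-positive neurons for each mouse.

**2. When would counting fluorescent protein mislead?**
It can mislead when a virally delivered channel fusion, such as tagged GluCl, accumulates too little protein to score even after immunostaining. That calls for in situ hybridisation against the tag's mRNA.

**3. Does that concern apply to her ganglia?**
It does not. Ai14 produces abundant soluble tdTomato, and her positive cells are plainly distinguishable.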